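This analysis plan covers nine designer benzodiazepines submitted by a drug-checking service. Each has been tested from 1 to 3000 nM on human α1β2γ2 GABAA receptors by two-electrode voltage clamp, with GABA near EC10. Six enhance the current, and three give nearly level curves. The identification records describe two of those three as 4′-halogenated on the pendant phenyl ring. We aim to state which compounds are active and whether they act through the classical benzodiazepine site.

A 4′ halogen paired with a level curve suggests that inhibition elsewhere may be offsetting classical-site potentiation. Evidence for this pattern is sparse, so all three apparent negatives will receive full curves in 3 µM flumazenil, which removes that potentiation. We will calculate I(GABA + flumazenil + compound) / I(GABA + flumazenil), corrected against time-matched controls, in at least four independent experiments. A concentration-dependent fall whose plateau confidence interval excludes 1 will be reported as unmasked inhibition, consistent with opposing actions. Compounds that remain level will proceed to diazepam competition for silent binding.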